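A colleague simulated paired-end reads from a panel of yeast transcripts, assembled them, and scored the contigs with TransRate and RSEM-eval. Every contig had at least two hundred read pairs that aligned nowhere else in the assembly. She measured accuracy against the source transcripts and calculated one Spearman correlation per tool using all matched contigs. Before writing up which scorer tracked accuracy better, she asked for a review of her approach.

Her approach is appropriate. A comparison like this becomes misleading when accurate contigs are contained in longer ones and lose their shared reads during probabilistic assignment. They collect at the bottom of the score range for being redundant, and can change which tool appears better. Such data call for reporting the correlations with and without the bottom-scored contigs.

Here, however, every contig has hundreds of read pairs that align only to it. No competing contig can take those reads, so none has been left unsupported by reassignment. She can finish the ordinary analysis as follows.

1. She should confirm that contigs were matched to transcripts by reciprocal best alignment. Those without a match should be counted separately, because a missing reciprocal hit does not demonstrate an error.

2. She should express accuracy as F = 2PR/(P + R). Here P is the number of correct bases divided by the contig's length, and R is that number divided by the transcript's length.

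3. She should plot each score against F, as she would before interpreting any correlation. Low-scoring contigs stay in. Whether they are real misassemblies or mistakes by a scorer, they are part of the performance she wants to measure.

4. She should use the same complete set of matched contigs for both Spearman correlations, assigning average ranks to ties.

5. She should resample those contigs with replacement, keeping each one's accuracy and two scores together, and recalculate the difference between the correlations each time. The middle 95% of those differences provides an interval.

6. She should report the matched and unmatched counts, both correlations, and the difference with its interval.

If the interval excludes zero, she can say which tool tracked accuracy better in this assembly. If it includes zero, the data do not clearly separate them. A second, filtered analysis is unnecessary, although her conclusion may not carry over to assemblies with many overlapping isoforms.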